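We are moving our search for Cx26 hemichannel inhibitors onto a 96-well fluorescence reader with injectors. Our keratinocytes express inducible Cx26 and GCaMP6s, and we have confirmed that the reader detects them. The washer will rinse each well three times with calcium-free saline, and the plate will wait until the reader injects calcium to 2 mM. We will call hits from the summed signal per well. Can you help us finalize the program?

Replace the calcium-free saline with a defined 60 µM calcium buffer. A well reports the same biology as a microscope field: a quick spike, then a slow wave that supplies most of the sum. That wave may be intracellular amplification, and it can disappear after preincubation at 20 µM. Thorough calcium removal could therefore open the channels while collapsing your screening window.

This limit has little evidence behind it, so devote your first plate to several starting concentrations, each with unblocked, uninduced and 100 µM flufenamic acid wells. Select the condition with an intact wave and the cleanest gap between controls.

After about 24 hours of induction, stagger the washes so that every well equilibrates for 15 minutes at room temperature. Read a 20-second baseline, inject to 2 mM, and read every second for ten minutes. Then inject ionomycin to about 0.4 µM and verify that it gives clearly the highest peak. Score each well as the integral of (F − F0) divided by the peak ionomycin rise, where F0 is baseline, stopping before ionomycin. Save the full curves, because a sum alone conceals a missing wave.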